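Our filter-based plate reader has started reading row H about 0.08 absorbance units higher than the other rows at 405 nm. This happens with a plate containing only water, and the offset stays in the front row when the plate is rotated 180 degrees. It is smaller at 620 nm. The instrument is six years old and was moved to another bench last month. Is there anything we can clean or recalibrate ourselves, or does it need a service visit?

You can probably fix this yourselves. The rotation test rules out the plate, and many filter readers have a separate optical channel for each row, so the likeliest cause is dust or dried splash on row H's lens or detector window.

Unplug the reader and clean the accessible optics as the manual directs, using an air blower, then lens tissue with water followed by a little alcohol. Check that the carrier sits level and any transport lock is fully released, since the move could have left the beam clipping the wells. Restart, run the self-test and reread the water plate.

Then read the empty carrier. An offset only with a plate suggests alignment, while one that persists suggests the channel itself. Book a service if either remains. Meanwhile, leave row H empty.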